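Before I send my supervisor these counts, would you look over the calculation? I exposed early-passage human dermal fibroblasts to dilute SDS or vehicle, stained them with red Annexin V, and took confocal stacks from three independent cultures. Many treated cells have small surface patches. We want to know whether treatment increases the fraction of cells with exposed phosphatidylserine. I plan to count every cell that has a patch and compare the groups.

Counting every patch misleads in budding yeast, where bud scars bind Annexin V and must be identified with a chitin stain. Your cells are human fibroblasts and have no bud scars, so go ahead as planned.

For each culture, calculate 100 × (cells with at least one patch) / (all cells scored), using the same threshold throughout. Record lysed or uniformly bright cells separately. Compare SDS with vehicle, treating cultures as the replicates. The vehicle samples supply your baseline, and you can report the difference as a change in phosphatidylserine exposure.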